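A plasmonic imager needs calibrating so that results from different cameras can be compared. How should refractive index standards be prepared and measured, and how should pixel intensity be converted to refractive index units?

Calibrate each camera against the same series of liquids, and convert intensity to refractive index pixel by pixel. Prepare five or six sodium chloride solutions by weight in degassed ultrapure water, spanning 0 to 2%. Each 1% adds about 0.0018 refractive index units (RIU) to water's 1.3330 at 589 nm and 20 °C. Check them on a refractometer and keep them capped. Glycerol suits wider ranges, but rinses out more slowly.

Fix the wavelength and set the angle on the steep, nearly linear flank of the resonance. Lock exposure and gain, disable gamma correction, and save raw, unsaturated images. Hold temperature within 0.1 °C, since water shifts about 0.0001 RIU per degree. Run each standard in triplicate, averaging 50 to 100 frames at the plateau, with water between standards to reveal drift.

Subtract dark frames, then divide the p-polarised image by an s-polarised one to correct for illumination and camera gain. Fit this ratio against refractive index over the linear range. A sample's index change is its change in ratio from baseline divided by that slope. If you cannot switch polarisation, normalise to the water image.

Validate with a solution left out of the fit, and report each camera's resolution as baseline standard deviation divided by slope, using matched areas and averaging times. Recalibrate whenever the chip or angle changes.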